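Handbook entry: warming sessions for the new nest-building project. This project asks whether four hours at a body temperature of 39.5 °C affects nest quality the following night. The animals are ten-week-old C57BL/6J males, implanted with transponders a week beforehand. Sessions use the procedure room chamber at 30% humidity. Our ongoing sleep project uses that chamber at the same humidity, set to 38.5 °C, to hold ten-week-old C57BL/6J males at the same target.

The air temperature that produces a given body temperature can differ by about 5 °C between strains, so unfamiliar strains are calibrated upward from several degrees lower. Here the strain, sex, age and equipment are unchanged.

1. Use 38.5 °C without a new pilot, because it is already established for these mice.
2. Monitor temperatures as usual, because individuals vary. Remove and cool any mouse at 40.5 °C or in distress.
3. Give the routine saline and cool the chamber gradually, to limit dehydration and rebound hypothermia.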